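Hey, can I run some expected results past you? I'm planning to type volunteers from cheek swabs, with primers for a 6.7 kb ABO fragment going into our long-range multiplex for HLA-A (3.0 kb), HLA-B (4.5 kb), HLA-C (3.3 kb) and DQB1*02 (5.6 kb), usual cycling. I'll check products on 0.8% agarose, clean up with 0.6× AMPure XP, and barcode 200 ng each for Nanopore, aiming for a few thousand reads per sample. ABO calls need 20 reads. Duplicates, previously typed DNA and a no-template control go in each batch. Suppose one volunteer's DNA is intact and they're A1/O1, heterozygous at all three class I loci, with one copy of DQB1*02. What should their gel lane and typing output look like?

The new ABO product shares polymerase and nucleotides with the HLA targets, so it could suppress them. That would require a substantial amplification advantage, whereas the longest fragment usually has a disadvantage. A weak ABO band is likelier, but cycling that supports 5.6 kb should ordinarily manage 6.7 kb from intact DNA. Twenty reads is under 1% of a 3,000-read sample, so even a tenfold shortfall from an equal share would leave roughly 60.

The beads also select by size, but at 0.6× they mainly discard fragments below several hundred bases, retaining all five products. Gel stain and ultraviolet light affect only the aliquot examined, and barcoding by mass favours shorter molecules only modestly.

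The lane should therefore show products at 3.0, 3.3, 4.5, 5.6 and 6.7 kb, with the first two possibly merging and the largest probably fainter. Heterozygosity will not visibly split the bands. Sequencing should give two alleles each for HLA-A, HLA-B and HLA-C, one DQB1*02 sequence, and roughly balanced A1 and O1 reads, the latter carrying c.261delG, predicting group A. The allele-specific DQB1*02 product establishes presence but not copy number. Duplicates and typed DNA should agree, and the no-template control should lack these products.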